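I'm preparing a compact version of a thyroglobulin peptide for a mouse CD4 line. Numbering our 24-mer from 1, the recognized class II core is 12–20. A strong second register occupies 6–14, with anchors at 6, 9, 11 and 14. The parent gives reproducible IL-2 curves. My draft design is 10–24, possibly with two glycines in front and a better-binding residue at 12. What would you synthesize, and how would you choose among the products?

Start at residue 8 and keep 8–11 native. Your P1 is 12, so this preserves the flank through P-4. Starting at 10 keeps the familiar backbone contacts at P-2 and P-1, but the next two residues outward can contribute severalfold to potency, and losing them can also lower the maximal response. Glycines would restore length without the side chains, so expect only partial compensation.

1. Leave residue 9 alone. Starting at 8 already removes the other register's P1 at 6. Cutting further to eliminate another of its anchors may sacrifice support for your own register without any benefit. Even very slow dissociation of that register would not prove that it competes in your assay.
2. Keep 12–20 native too. A stronger anchor can improve MHC binding while sharply reducing T cell recognition.
3. Synthesize the parent, 8–24, 9–24 and 10–24. Add a version of 8–24 with glycines at 8 and 9. Use the same terminal chemistry throughout.
4. Titrate all five together with the same cells, covering baseline through plateau. Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). A single high dose can hide a loss of potency. If a curve is too weak to fit, report its EC50 as not estimable.
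5. Compare the glycine control with 10–24 to assess length, and with native 8–24 to assess side chains. Suspect competition if disrupting the other register improves activity.
6. Repeat on separate days. Accept a shortened peptide, including 8–24, only if it preserves both the parent's EC50 and its maximum.

I expect 8–24 to be the safest choice, but the evidence comes from one allele and mainly one epitope, without separating P-3 from P-4. Stabilized binding is a plausible but unconfirmed explanation. Your series will show whether this epitope can manage with less.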